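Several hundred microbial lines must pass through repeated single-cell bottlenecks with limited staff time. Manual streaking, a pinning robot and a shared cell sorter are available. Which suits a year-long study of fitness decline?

I would use manual streaking, with the number of lines and the schedule sized to your staff. It gives a dependable single-cell bottleneck, reveals contamination, and doesn't depend on an instrument being available all year.

With four sectors per plate, 300 lines need 75 plates and roughly four to six hours per transfer. Transfer twice a week if the organism allows, at a temperature that lets slow lines form visible colonies. Always pick the isolated colony nearest a premarked spot, since choosing by eye favors fitter cells. Lift the whole colony, mix it in sterile buffer and streak from that, allowing another two hours or so per round. Repeatedly picking the edge can favor fast growers and understate the decline, while picking the starved center can exaggerate it, though the effect may vary by organism. Freeze the ancestor, archive every ten transfers, and periodically count cells per colony to estimate generations.

Ordinary pinning moves many cells at once, allowing selection to remove the harmful mutations you want to measure. The robot becomes the best choice only if it can isolate, pick and resuspend whole single colonies without a size bias. Otherwise, save it for replicated fitness assays, where it will spare you a lot of work.

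The sorter is the better option if those streaking hours are out of reach, provided your cells don't clump and you can secure a standing booking. From a whole-colony suspension, deposit several single cells per line onto separate agar positions, use broad gates with doublet exclusion, and take the first that grows in a predetermined order. Pilot it for survival and carryover, and time the whole session, because loading hundreds of separate samples can erase the saving.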